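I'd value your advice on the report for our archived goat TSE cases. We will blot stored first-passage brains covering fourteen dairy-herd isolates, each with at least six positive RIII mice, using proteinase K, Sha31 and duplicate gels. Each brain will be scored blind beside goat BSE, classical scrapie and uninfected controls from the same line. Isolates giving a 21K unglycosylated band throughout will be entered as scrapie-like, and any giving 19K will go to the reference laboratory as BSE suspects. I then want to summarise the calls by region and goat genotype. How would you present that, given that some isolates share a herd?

Shared herds affect how much independent evidence you have, but the summary first depends on the calls being sound. The 19K versus 21K distinction relies on the strain keeping its proteinase K cleavage pattern in the host being blotted. Passage into mice could disturb that, but BSE generally keeps its lower band in RIII mice, and your goat BSE and scrapie controls from the same line test the separation directly. Sha31 binds the protease-resistant core, so it should see both forms, while duplicate gels and blind scoring make a small migration artefact unlikely to become a call.

Some scrapie sources can give a lower band, but you are sending 19K cases on as suspects, so that would cost a referral without producing a false diagnosis. First passage can also vary between animals or favour one component of a mixture. Reading at least six positive mice and referring on any 19K result is a reasonable answer to that. A minor component could still go unseen, but "scrapie-like" claims no more than the blot shows. I see no good reason to add laboratory work.

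For the summary, the mice are replicates of an isolate, and herdmates may well represent one introduction of one strain. Region, herd and genotype are therefore likely to be entangled, and fourteen archived isolates cannot separate their effects or estimate prevalence.

Go ahead as planned, and present one table with a row per isolate, grouped by herd within region. Show goat genotype, the numbers of mice giving 21K and 19K out of those examined, the call and any reference laboratory outcome. Summarise by region and by genotype with plain counts of both isolates and herds, in the form "four isolates from two herds", leaving out percentages and significance tests.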